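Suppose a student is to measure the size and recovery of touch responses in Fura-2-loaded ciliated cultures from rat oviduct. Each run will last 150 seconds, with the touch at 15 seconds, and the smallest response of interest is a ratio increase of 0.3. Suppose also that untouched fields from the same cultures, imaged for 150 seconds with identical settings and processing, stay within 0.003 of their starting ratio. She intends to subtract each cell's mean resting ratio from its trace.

**Question 1. When does subtracting a single resting value give misleading results?**

It misleads when the baseline moves appreciably during the run. In these cells the 340 and 380 nm signals can decline at different rates, and division cancels only the decline that they share. The remaining drift is then counted as part of the response. A falling baseline makes peaks smaller and recovery seem quicker, while a rising one makes peaks larger and recovery seem slower.

**Question 2. Which fact decides whether her approach is suitable?**

The untouched fields decide it. They cover the whole 150 seconds under her own illumination, and they move by no more than 0.003, which is one hundredth of her smallest response. That is negligible for peak height and half-recovery time. She has no need to work out whether the tiny movement comes from dye, background or real calcium, since its size is the same in every case. An extrapolated exponential would have nothing useful to remove and could introduce fitting error, so her constant baseline is the right choice.

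**Question 3. How should she calculate the results?**

1. She should keep the illumination, duration and background handling used for the untouched fields.
2. For each cell, she divides the 340 nm signal by the 380 nm signal in every frame to obtain R(t).
3. She averages the frames before the touch to obtain R₀. The closing frames stay out of this average, because mechanically stimulated cells generally have not finished recovering by then.
4. She calculates ΔR(t) = R(t) − R₀ and takes its maximum as the amplitude.
5. She measures the time from that peak until ΔR falls to half the amplitude. A cell that never gets there is listed as not half recovered within the run.

She should report these values as they stand, using the constant baseline she planned.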